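Anyone transfecting cells with three premixed plasmids would naturally assume that a cell expressing one expresses them all. Many do not, and even abundant uptake fails to guarantee expression, for unknown reasons. A single marker therefore overcounts fully equipped cells and understates their output.

More generally, evidence that a tool is present does not establish that it works in each cell. The cells in which it fails pull the measured effect toward zero.

**Worked case**

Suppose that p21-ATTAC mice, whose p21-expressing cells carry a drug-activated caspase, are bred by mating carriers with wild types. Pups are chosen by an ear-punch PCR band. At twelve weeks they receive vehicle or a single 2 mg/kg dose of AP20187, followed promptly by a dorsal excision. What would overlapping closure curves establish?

The PCR band, like the single marker, is being asked to vouch for function in every target cell. Cells that carry the construct but survive correspond to the incomplete transfectants, and their continued work could make p21-positive cells appear irrelevant. The cases share this reasoning, though not necessarily a mechanism.

Their remedies differ, too. Extra DNA does not rescue lipid transfection, but a second transgene copy can matter here. These mice are all heterozygous, and this dose can delay closure in homozygotes without measurably affecting heterozygotes, probably because the latter make too little caspase. Overlapping curves alone would settle nothing.

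Since laboratories report mixed outcomes, repeat the regimen in both genotypes, each with vehicle controls. Establish zygosity by genomic qPCR, where 2^(−ΔΔCt) is about two for homozygotes against a known heterozygote. Keep dosing at wounding, because stored mRNA yields p21 in as little as 90 minutes. Stain for the protein at 24 hours, count dermal and epidermal cells separately, and compare wound areas on days 1–3.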